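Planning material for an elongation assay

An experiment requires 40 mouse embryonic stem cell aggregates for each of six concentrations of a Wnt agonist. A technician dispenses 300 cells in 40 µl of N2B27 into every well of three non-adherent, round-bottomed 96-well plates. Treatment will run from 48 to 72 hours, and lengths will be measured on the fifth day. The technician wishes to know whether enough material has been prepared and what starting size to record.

Counting culture positions gives the number of aggregates provided that each position produces one. This condition fails in hanging drops of N2B27, where about 800–1,000 cells commonly form several unequal aggregates. Here the cells are in round-bottomed wells, in which they coalesce into a single body in that same medium. The standard calculation is therefore appropriate.

Three plates should supply 3 × 96 = 288 aggregates. The design calls for 6 × 40 = 240, which leaves 48 in reserve. The starting size is recorded as approximately 300 cells per aggregate, a suitable first choice for elongation, and neither figure needs correcting.

At 48 hours, make the routine inspection to confirm that each well contains one aggregate, and note any that are empty or damaged. Assign 40 wells to each concentration, spreading the treatments across all three plates. Leave the aggregates in their own wells so that they cannot fuse, and change the medium gently to avoid aspirating them. Each well then contributes one length measurement on the fifth day.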